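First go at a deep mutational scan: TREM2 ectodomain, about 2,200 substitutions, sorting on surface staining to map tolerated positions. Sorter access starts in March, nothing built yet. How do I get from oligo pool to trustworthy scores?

I'd use a single-copy Bxb1 landing pad in HEK293T cells, sort into four bins and sequence the ectodomain directly. Start the cell line now, with stable DAP12 to support TREM2 surface expression. Put an epitope tag after the signal peptide, since mutations can destroy an anti-TREM2 epitope, and include an IRES fluorescent reporter. Before ordering the pool, confirm on an analyser that wild type separates from the trafficking mutants T66M and Y38C.

Order two or three tiles, each short enough for fully overlapping paired reads, including synonymous and stop controls. Amplify for about 12 to 15 cycles, clone by Golden Gate with at least 100 colonies per variant, and sequence to check evenness. Make three independent integrations, aiming for 100 to 200 recombinants per variant, then select and freeze by February.

Stain with saturating antibody, gate on live, reporter-positive singlets and sort into quartiles, collecting at least 500 cells per variant per replicate. Amplify all the recovered genomic DNA, as this is an easy place to lose coverage, and aim for several reads per cell.

Score variants by their weighted mean bin, correcting for depth and cell numbers, and scale each tile from stops at zero to synonymous at one. Drop poorly sampled variants, look for replicate correlations above 0.8, and retest about 20 individually. Run those retests in a myeloid line such as TREM2 knockout THP-1 too, since 293 cells may fold marginal variants well enough to make them look tolerated. Include some that scored normal at glycosylation sites or buried positions, and treat similar calls as provisional if they fail there. Spend your first booking piloting one tile.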